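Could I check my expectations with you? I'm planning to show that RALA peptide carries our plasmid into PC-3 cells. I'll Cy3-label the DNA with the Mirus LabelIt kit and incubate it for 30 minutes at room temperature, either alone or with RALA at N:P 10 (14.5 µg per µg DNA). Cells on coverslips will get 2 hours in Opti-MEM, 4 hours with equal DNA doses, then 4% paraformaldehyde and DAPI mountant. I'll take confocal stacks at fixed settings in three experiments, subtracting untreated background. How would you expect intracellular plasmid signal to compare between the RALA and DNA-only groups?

I'd expect much more intracellular Cy3 with RALA, mostly as cytoplasmic and perinuclear puncta, while the DNA-only cells should sit close to background.

Naked plasmid is large and negatively charged, so little gets into cells in four hours. At N:P 10, RALA condenses it into small, positively charged particles that bind the cell surface and are readily endocytosed.

Could the dye alter those particles enough to mislead you? It would have to disrupt condensation or cancel their positive charge. Standard LabelIt labelling adds roughly one dye per few tens of base pairs or fewer, attached to the bases, so the phosphate backbone that RALA binds is still available. Against a tenfold excess of peptide charge, that is a very small change, and both groups get the same labelled DNA. I can't see it creating or hiding the difference.

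Across your three experiments, then, the slices through the cell interior should show both more Cy3-positive cells and clearly higher signal per cell with RALA, supporting your conclusion that it carries the plasmid in.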